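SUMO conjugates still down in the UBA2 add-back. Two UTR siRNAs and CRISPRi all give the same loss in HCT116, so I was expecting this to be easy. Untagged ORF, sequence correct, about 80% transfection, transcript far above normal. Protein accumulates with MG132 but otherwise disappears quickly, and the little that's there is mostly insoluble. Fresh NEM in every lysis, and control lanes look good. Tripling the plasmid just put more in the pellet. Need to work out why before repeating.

My best bet is that SAE1 is limiting. UBA2 works as a heterodimer with it, and unpaired UBA2 would be degraded or aggregate, so more plasmid just feeds the pellet. The knockdown may have lowered SAE1 too.

I'll first blot existing soluble and pellet fractions for SAE1. Then I'll co-transfect SAE1 and UBA2 at 1:1, using the original UBA2 dose and a quarter of it, with each alone as controls. Recovery of soluble UBA2 and SUMO conjugates only with both would confirm it. A nonreducing blot for the UBC9-SUMO thioester will check activity.

If it stays insoluble, expression is probably too fast for folding. I'll switch to low-copy inducible lentivirus and induce before knockdown, while endogenous SAE1 is still available.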